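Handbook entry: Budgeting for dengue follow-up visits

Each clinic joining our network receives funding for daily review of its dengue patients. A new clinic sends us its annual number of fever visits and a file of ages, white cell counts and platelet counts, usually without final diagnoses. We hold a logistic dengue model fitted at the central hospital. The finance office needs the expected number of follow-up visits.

The budget scales with the fraction of fever patients who have dengue, so measure that fraction first.

1. Obtain confirmed diagnoses from recent, representative records, or test consecutive eligible patients whatever their scores. Testing only likely cases inflates the fraction.
2. Size the sample with n = 3.84π(1 − π)/d², where π is the anticipated fraction and d the 95% margin. About 400 patients give ±5 percentage points.
3. Do not substitute an estimate from the blood counts. Expectation-maximisation and confusion-matrix inversion assume that cases and non-cases each look the same at both sites, and modest differences can shift the budget by a fifth or more. Average model output leans towards the central hospital's prevalence. The direction of error at a new clinic is uncertain until you compare with diagnoses.
4. Multiply fever visits by the confirmed fraction and by reviews per case. Repeat at both confidence limits so that finance sees the uncertainty.
5. Sample and calculate separately for each season, because a rainy-season fraction will misrepresent the year.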